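# Long-read 16S-ITS-23S profiling can miss an abundant genus entirely

When you profile bacterial communities with long-read 16S-ITS-23S amplicons, an abundant genus can end up with no reads assigned to it. People usually take zero reads out of N to mean an abundance below about 3/N, allowing for some PCR bias. Yet a main member of a simple mock community can be missing from a profile of a few thousand reads, while the same workflow detects that genus in other samples. Neither read depth nor positives elsewhere are therefore enough to put a ceiling on its abundance.

This dropout is known from a single unreplicated mock sample, with the StrainID kit, PacBio sequencing, DADA2 and the FANGORN database. Results differ between labs, so check your own workflow.

The StrainID workflow also detects fewer genera than short-read 16S sequencing in human milk, oral swabs and faeces, although whether those missed genera are abundant isn't established. Overall composition differs between the methods in infant oral swabs and adult faeces, but not clearly in milk or infant faeces.

One guess at the cause of dropout is that the DNA fails to amplify or its reads are not classified correctly. The loss could also come from a poor library or a filter setting rather than a general weakness of long amplicons.

Start by running a mock community containing your target taxa through the whole workflow, in duplicate. Align the reads to the mock's known sequences both before and after filtering, and inspect the unassigned ones. The workflow passes if every member appears near its expected level in both final profiles. If a genus is present in the raw reads but vanishes during processing, fix the pipeline and check again. If it is missing from the raw reads, you need an independent assay that detects it in the mock to confirm its absence in samples.

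Check community composition and any important absence with short-read V3–V4 16S sequencing of bead-beaten DNA, which recovers mock genera that the long-read workflow misses. Include blanks, because the short-read assay picks up more background. Its detection limit isn't established either, so confirm with targeted qPCR when you need a numerical ceiling.

If your mock passes, the usual depth-based limits are reasonable for the strains it contains. If it fails, or doesn't cover your target, report the genus as "not detected by this workflow" and give no abundance ceiling until an independent assay supports one.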